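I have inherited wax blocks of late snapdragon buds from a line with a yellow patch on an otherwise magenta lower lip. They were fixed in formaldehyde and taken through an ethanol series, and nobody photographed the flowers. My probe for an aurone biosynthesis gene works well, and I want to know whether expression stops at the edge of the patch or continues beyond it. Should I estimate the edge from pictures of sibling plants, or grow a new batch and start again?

Those petals have not yet been dewaxed, so they may still hold their own colour pattern. Although anthocyanins and aurones are soluble, magenta and yellow can survive fixation, dehydration and embedding in snapdragon, disappearing only during dewaxing and later processing. Keep the blocks and photograph the sections while they are still in wax. Sibling pictures would leave you matching one flower's curved surface to a shrunken slice of another.

1. Cut a trial section across the patch edge, mount and dry it, and inspect it unstained under brightfield. Check that colour lies in the expected cell layer, that unpigmented tissue is clear, and that neighbouring sections agree.
2. Photograph every section you will hybridize, with exposure and white balance fixed. Take an overview and boundary close-ups that include veins or distinctive cells, and record position and orientation.
3. Review the pictures before any slide enters solvent. You cannot retake them.
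4. Dewax and hybridize normally, including a sense probe to check that leftover pigment is not being read as signal.
5. Photograph the same fields after development. Align each pair on anatomy, since aligning on the patch edge would force agreement.
6. Mark the yellow and expression boundaries independently, and count the epidermal cells between them in several flowers. Estimate alignment error from landmarks you did not align on, and call smaller offsets unresolved.

Yellow cells without signal may simply have stopped transcribing the gene, since pigment can outlast RNA.

Retention has only been observed qualitatively, so compare with fresh tissue before claiming accuracy within a few cells. It may also vary with stage and processing. If your trial sections are blank or smeared, collect new buds, photograph them fresh with traceable landmarks, and embed them without eosin, which could hide any colour that survives.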